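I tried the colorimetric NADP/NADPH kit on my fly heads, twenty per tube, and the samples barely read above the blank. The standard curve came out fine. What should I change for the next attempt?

Most likely you have too little material. Twenty heads weigh only about 2 mg, which can leave NADP(H) near the limit of a colorimetric kit. Try 100 to 200 heads in the smallest workable volume, around 200 µL, and load the maximum the kit allows. To collect that many, freeze the flies in liquid nitrogen, vortex them and separate the heads through chilled sieves.

The next suspect is loss during extraction, since tissue enzymes consume these cofactors quickly. Keep the heads frozen until you grind them thoroughly in cold buffer, spin at 4°C and assay the same day. If your kit uses a neutral buffer, pass the extract through a 10 kDa filter. Measure the unheated total first if the kit allows it, since the heating step deliberately destroys NADP+.

One pilot will separate these. Run 50, 100 and 200 heads, plus two extra tubes spiked with standard, one before homogenizing and one just before assay. If both spikes recover, you just need more tissue. Losing only the early spike means extraction loss, while losing both suggests interference, so filter or dilute. Include sample blanks without enzyme, because eye pigment adds background.

If it's a cycling assay, keep reading for up to four hours and add lower standards. Should that still fall short, switch to a luminescent kit such as NADP/NADPH-Glo, which needs far fewer heads.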